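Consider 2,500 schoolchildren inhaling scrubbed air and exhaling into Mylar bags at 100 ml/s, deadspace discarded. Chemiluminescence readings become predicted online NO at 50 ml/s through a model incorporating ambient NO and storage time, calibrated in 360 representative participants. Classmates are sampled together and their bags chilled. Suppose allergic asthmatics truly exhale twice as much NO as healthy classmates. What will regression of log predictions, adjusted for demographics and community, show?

I'll follow the NO from the airway wall. At 100 ml/s, the breath collects roughly the same NO output in twice the volume, so concentrations fall to a little over half their 50 ml/s values. That scales both groups similarly, and calibration converts it back. Scrubbing removes inhaled NO, exhaling against resistance should keep nasal NO out, and discarding deadspace leaves behind gas that would dilute the sample.

In the bag, could NO disappear? Oxidation by oxygen is extremely slow at parts per billion, and little NO dissolves in the condensate from chilling. Could some be added? Ambient contamination or storage drift would compress the ratio: an uncorrected 2 ppb turns 20 versus 10 into 22 versus 12, or about 1.8. Erasing the contrast would take far more, and the model corrects for both sources, which classmates largely share.

Finally, the analyser reading becomes a prediction. Imperfect predictions shrink toward the mean, but both methods measure the same airway output over a wide range, and the 360 calibration children are representative, so I expect only slight shrinkage.

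I therefore expect a clear association, with allergic asthmatics at close to twice the geometric mean of healthy classmates. The natural-log coefficient should be near 0.69, perhaps slightly lower.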